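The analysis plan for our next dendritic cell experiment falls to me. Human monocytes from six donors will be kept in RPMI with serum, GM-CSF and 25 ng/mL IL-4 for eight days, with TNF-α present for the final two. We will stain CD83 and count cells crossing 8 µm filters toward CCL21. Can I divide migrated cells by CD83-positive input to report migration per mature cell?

That ratio assumes one marker vouches for a whole programme, yet the signal for the preceding state is never withdrawn. Cells under competing instructions can make part of a transition, acquiring its label without its function.

Here IL-4 remains alongside TNF-α, a combination known to favour CD83-positive cells lacking CCR7 and CD25. My denominator would include cells unequipped to sense CCL21, and I would report that mature cells migrate badly when we had hindered their maturation. Different arithmetic won't recover the response they would have made.

So the culture must change first: IL-4 has to come out before TNF-α goes in, and thoroughly, as CCR7 suffers at just 1 ng/mL. I'll specify collecting all cells on day six, including those in suspension, and three large washes in cytokine-free RPMI. The last 48 hours will be in new RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. From those cultures I'll report background-subtracted migration as a fraction of total input, with CCR7, CD25 and CD83 staining beside it.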